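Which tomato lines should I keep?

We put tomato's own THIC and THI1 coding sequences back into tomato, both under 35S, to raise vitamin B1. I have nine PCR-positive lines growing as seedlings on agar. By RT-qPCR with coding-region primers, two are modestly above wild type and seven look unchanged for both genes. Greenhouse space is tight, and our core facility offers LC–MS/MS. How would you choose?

Keep all nine until you have measured transgene-specific transcripts and each form of B1.

Your primers count native and transgenic RNA together, so a fall in one can hide a gain in the other. In Arabidopsis carrying both transgenes, both totals can look normal while free thiamin rises more than tenfold, apparently because the native copies are turned down. Thiamin pyrophosphate (TPP) represses THIC through a riboswitch. THI1 has no such switch, but its transcript can fall too. Your seven unchanged lines may therefore be active and rich in thiamin.

1. Harvest RNA and metabolite samples from the same plates at a fixed hour, including wild type.
2. For each gene, run your existing assay alongside one targeting a transcribed region unique to the construct. Wild type must be negative in the latter.
3. Express totals relative to wild type, and transgene signals relative to a weak but confirmed overexpressor. The scales differ, so do not subtract them.
4. Split each metabolite extract and treat half with phosphatase. Measure thiamin, thiamin monophosphate (TMP), TPP, and the precursors HMP and HET by LC–MS/MS. Treated minus untreated values give the phosphorylated pools.
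5. Check that the molar sum of thiamin, TMP, and TPP matches thiamin after treatment. Report this total B1 separately from free thiamin, which can rise while TPP falls.

Give the space to expressing lines with measured vitamin gains, since expression alone does not guarantee one. Plentiful HET with little HMP suggests a pyrimidine shortage. Suspect silencing where transgene RNA is absent and metabolites resemble wild type.

The evidence comes from limited work on Arabidopsis seedlings, and native repression is inferred. You can test it in tomato by assaying an untranslated region found only in each native transcript. Fruit will need its own measurements.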